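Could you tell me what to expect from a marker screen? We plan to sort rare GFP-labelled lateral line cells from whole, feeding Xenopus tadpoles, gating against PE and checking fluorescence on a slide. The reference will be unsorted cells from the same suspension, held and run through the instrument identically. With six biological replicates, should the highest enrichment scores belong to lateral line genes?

Most people would ask about dissociation stress, but your identically handled reference should cancel much of it. I would look instead at using one optical property to pick a rare population out of a whole body. A criterion that works among a few cell types may be met by others once the field widens, and their contents then get the target's name. Gut microbiologists meet this when a gene panel reports bile acid conversion in patients who have almost none, probably because other bacteria carry related genes.

Your unintended matches could be digestive cells that autofluoresce or express a little reporter. In larval zebrafish, pancreatic enzymes can lead such a ranking, ahead of true markers and stress genes, despite PE gating and microscopy. Very abundant transcripts confined to one organ rise clear of background even when their cells are a small minority. For tadpoles this is a suspicion, but you could end up calling digestive genes sensory.

To settle it, compare elastase, trypsin and chymotrypsinogen in a trial sort and its reference. Sorting nontransgenic siblings and imaging transgenic viscera should help trace any excess. If you find one, dissect away the digestive organs or add a second label. In the final list, find your known lateral line markers and sample candidates down to that depth, even if it takes you through well over a hundred genes. Accept those that whole-mount in situ hybridization places in the right cells.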